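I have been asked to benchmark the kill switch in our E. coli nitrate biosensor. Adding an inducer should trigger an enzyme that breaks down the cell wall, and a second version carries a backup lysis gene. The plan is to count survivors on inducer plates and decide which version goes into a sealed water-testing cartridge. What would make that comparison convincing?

My instinct is to use LB, but a ranking there might not hold elsewhere. Some E. coli that depend on wall precursors produce about tenfold more D-alanine-independent colonies on LFL, a brain-heart infusion agar with sucrose and magnesium. An extra safeguard's clear lead on LB can become doubtful on it. That isn't established for lysis switches, so I need to compare the media myself.

I'll make LFL by mixing equal volumes of separately autoclaved stocks, one holding 75.2 g/L infusion and 20 g/L agar, the other 200 g/L sucrose and 10 mM MgSO4. Washed cells from independent cultures of each version will go onto both agars, with and without inducer.

When colonies stop appearing, I'll restreak several on the same agar with and without inducer, discounting any that only grow uninduced. Escape is then the confirmed induced count over the uninduced count for that agar, corrected for dilution.

I'll report both values and rate each version by its worse one. I'll keep or drop the backup gene after measuring survival inside the cartridge.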